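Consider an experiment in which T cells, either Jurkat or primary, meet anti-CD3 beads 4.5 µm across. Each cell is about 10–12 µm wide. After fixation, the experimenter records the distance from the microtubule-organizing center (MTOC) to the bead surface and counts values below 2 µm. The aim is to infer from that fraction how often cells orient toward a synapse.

Ignoring the nucleus, a randomly placed MTOC qualifies roughly 4% of the time with an external bead, but roughly 30% with a bead just inside. If a fraction f is engulfed, chance scoring is therefore approximately 0.04(1 − f) + 0.30f. These are geometric estimates, not measured biases, but they show that uptake alone can mimic polarization.

Jurkat cells can engulf efficiently, so eliminate f by stimulating them on flat, antibody-coated glass. For primary cells, measure f in membrane-stained z-stacks, score only confirmed external beads, and change to glass if uptake is common.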